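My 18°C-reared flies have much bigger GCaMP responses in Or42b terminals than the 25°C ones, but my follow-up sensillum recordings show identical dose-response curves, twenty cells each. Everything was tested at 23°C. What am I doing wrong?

Probably nothing. Cooler development can enlarge terminal calcium responses in these neurons without changing their firing. Sensillum recordings measure spikes in the antenna, while terminal GCaMP also depends on synapse number, calcium entry, presynaptic inhibition and the reporter itself. With twenty cells per group, I'd trust that firing is similar and look downstream. There are three main possibilities.

- Most likely, the glomerulus is built differently. Cooler rearing tends to produce more and larger synapses, which probably admit more calcium for the same spikes. Use Brp-short to estimate active zones and measure DM1 volume, then count labeled somata to rule out extra axons.

- Reporter levels may differ, especially with GAL4, which is less active at 18°C. That changes calcium buffering and makes ΔF/F sensitive to background subtraction. Compare raw baseline fluorescence and absolute ΔF at identical settings. If baselines differ, check whether the effect holds among flies of similar brightness, or vary reporter copy number at one temperature.

- Each synapse may admit more calcium per spike, through weaker GABAergic inhibition or an intrinsic change. Image both groups before and after a GABA-B antagonist such as CGP54626 (25 to 50 µM). If the 25°C flies catch up, inhibition is the likely difference. If they don't, try adding about 5 µM picrotoxin to test GABA-A receptors.

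I'd check baseline fluorescence today, since you already have the data, then look at active zones, and run the antagonist after that. Use a full concentration series and about eight to ten flies per group, interleaved on the same days. Match adult age and time spent at 23°C. If the two rigs have separate odor lines, check with a PID that they cover the same range, because equal dilutions needn't deliver equal doses.

If that leaves it unresolved, stimulate the antennal nerve with fixed trains while imaging. A difference that persists with identical input places the effect in the antennal lobe. Recording from DM1 projection neurons would then tell you whether it is passed on, and their responses may well be unchanged. Provided the reporter checks out, unchanged firing with larger terminal responses is your result.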